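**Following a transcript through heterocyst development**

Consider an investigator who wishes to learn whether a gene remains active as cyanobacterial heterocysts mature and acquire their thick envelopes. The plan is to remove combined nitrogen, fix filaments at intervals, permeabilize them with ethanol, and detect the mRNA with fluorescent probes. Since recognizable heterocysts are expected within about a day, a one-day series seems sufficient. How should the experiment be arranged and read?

A one-day series risks ending during a temporary absence of signal. In ethanol-permeabilized Anabaena sp. PCC 7120, cox2 probes label heterocysts until about 20 hours after step-down. At 24 hours there is no labeling, probably because the developing envelope shuts the probes out. At 48 hours signal is present again, and some of the labeled cells look fully mature. An investigator who stopped after a day would miss them and might wrongly conclude that the gene had been switched off for good.

The chief precaution is thus to continue beyond a blank. Collect developing cells at 8–20 hours, look for the gap near 24 hours, and collect mature cells near 48 hours. Add harvests in between if the time of recovery matters. These hours describe cox2 in one strain under one protocol, and changing any of the three calls for a pilot series.

Prepare all harvests in the same way. Follow formaldehyde fixation with 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, and a second hour at room temperature. The treatment permits early and late labeling, but leaves the gap in place.

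Judge developmental stage from the cell itself. Diminished chlorophyll fluorescence identifies presumptive proheterocysts, while mature heterocysts additionally show a thick envelope in brightfield. Late labeling is no reason to move a cell into the younger class.

Before interpreting darkness, test whether probes get in. From one culture, fix samples at approximately 16, 24 and 48 hours, and process each with the target probe, a ribosomal RNA probe and no probe. A time at which the ribosomal probe marks only vegetative cells cannot reveal heterocyst expression. Corroborate any apparent shutdown by RT-qPCR.

The investigator should therefore grow enough culture for at least two days of sampling, and take the 48-hour harvest even if every heterocyst is dark at 24.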